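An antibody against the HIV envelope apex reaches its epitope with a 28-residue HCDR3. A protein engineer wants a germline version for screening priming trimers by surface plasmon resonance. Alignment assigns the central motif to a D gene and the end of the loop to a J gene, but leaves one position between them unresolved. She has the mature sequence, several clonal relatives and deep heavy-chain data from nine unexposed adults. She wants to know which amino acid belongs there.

Each developing B cell trims its D and J ends and adds untemplated nucleotides. A boundary codon can therefore come from D, J, added bases or a mixture. Across cells, that position has a distribution of residues.

Clonal relatives share one draw from this distribution, so even perfect ancestral inference recovers only that draw. The mature residue has also passed through antigen selection and may exaggerate binding. A vaccine meets the whole distribution, whose peak may be neither the mature nor the D-encoded residue.

It follows that she should estimate that peak from unexposed people. She reverts the templated residues and searches from the D motif to the anchored loop end, with fixed spacing and a wildcard at the unresolved position. Mutated D positions may match germline or mature residues, and the V-D junction is unrestricted. She starts with 28-residue loops, widening if matches are scarce.

Because expansion copies a draw, each clonotype counts once per donor. Then f(a) = matches carrying residue a / all matches. She takes the residue with the largest f(a), whatever its effect on affinity, and checks that omitting any donor leaves it ahead.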